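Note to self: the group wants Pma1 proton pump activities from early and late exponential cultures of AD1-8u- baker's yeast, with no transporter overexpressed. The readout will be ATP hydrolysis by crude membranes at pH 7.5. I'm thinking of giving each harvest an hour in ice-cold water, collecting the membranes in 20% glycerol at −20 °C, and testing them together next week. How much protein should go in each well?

Handling matters far more than loading here. In crude membranes from this strain, the cold-water starvation removes about 80% of Pma1 activity, and freezing and thawing alone removes about half. Together they leave nothing detectable at pH 7.5 within four days, even with glycerol. Both growth stages would look inactive.

So each harvest gets its own assay, with no starvation and no freezing. I'll incubate 3–10 µg of protein for 60 minutes at 30 °C and keep readings within my phosphate standards.

Vanadate blocks other ATPases too, so I'll run replicates with no inhibitor, 400 µM vanadate, 40 µM oligomycin, and both. My estimate is the oligomycin rate minus the rate with both, although any oligomycin-resistant transporter could inflate it. Differences within replicate scatter get recorded as undetectable.

Could I use the −80 °C freezer instead? The loss isn't established there, and I'd need a comparison with fresh, unstarved membranes before relying on it. With only two harvests, I'll simply assay each on the day it is made.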